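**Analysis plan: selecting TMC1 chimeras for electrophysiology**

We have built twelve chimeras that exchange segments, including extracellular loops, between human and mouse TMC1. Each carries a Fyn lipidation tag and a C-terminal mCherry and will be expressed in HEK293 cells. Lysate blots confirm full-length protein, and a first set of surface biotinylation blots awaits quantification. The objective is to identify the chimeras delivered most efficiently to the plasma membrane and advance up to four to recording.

**Rationale.** Biotinylation signal confounds surface abundance with labeling efficiency. Surface mouse TMC1 labels weakly whereas human TMC1 labels well, so loop exchanges could alter signal without altering delivery. The proposed cause, lysine inaccessibility, rests on modeling alone.

**Assay eligibility.** We will inspect each chimera's predicted extracellular lysines, discounting buried, membrane-proximal and salt-bridged residues, and test labeling of targeted against ER-retained parents. Because the panel includes mouse loops, biotinylation will not determine rank.

**Primary outcome.** Chimeras and parental controls will be imaged confocally with EGFP-CAAX, using blind selection of clear-edged cells and constant acquisition and thresholding. Each cell's Manders coefficient equals marker intensity in pixels above both thresholds divided by all above-threshold marker intensity. Targeted controls should score roughly 0.5 and retained controls near zero.

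**Comparison.** Control variability will set sample size. We will rank means across independent transfections, tying differences within replicate variation. Fine ranking is unvalidated.

**Decision.** Leaders advance, regardless of biotinylation, if their Na/K-ATPase-normalized signal in isolated plasma membrane exceeds the retained control's, with ER contamination checked. Delivery alone will not predict current.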